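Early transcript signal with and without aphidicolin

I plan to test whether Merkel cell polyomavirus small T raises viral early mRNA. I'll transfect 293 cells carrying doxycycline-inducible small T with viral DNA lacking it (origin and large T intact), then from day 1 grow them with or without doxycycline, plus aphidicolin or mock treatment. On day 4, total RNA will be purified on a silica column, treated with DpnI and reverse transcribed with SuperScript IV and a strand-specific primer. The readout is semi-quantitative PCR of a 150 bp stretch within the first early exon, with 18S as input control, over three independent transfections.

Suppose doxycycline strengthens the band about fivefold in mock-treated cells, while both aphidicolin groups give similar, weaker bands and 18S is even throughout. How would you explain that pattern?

The pattern most likely reflects small T increasing viral DNA replication, and the band may be partly or largely amplified from that DNA. It would not establish that early mRNA has risen.

Silica columns carry some DNA through with the RNA, particularly small circular molecules. That would matter little if it were then destroyed, or if the PCR could distinguish it from cDNA, but neither is true here. DpnI cuts GATC sites only when they carry bacterial Dam methylation. It attacks your bacterially grown input DNA, while genomes replicated in the 293 cells lose that methylation and survive. Even input DNA remains amplifiable unless a site lies within your 150 bp target. Because that target sits within one exon, DNA and cDNA give the same product. The strand-specific primer offers no protection, since carried-over DNA needs no reverse transcription.

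This contamination would also follow your treatments. With the origin and large T intact, the genome can replicate, and small T enhances that replication, so three days of doxycycline could plausibly give several times more DpnI-resistant template. Aphidicolin blocks replication, leaving both groups with similar, weaker bands. Even 18S shows only that cellular RNA input was broadly similar.

Real mRNA could have risen too, simply because there are more genomes to transcribe. Neither explanation requires small T to increase transcription from each genome.

Replace DpnI with a thorough DNase treatment, and run every sample without reverse transcriptase as well. A comparable band in that control would identify DNA as the main source. Then use quantitative PCR across the large T splice junction, checking that viral DNA alone gives no product, and measure genome copies in parallel samples. More spliced RNA would show that early mRNA has increased, while more RNA per genome would support an effect beyond replication.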